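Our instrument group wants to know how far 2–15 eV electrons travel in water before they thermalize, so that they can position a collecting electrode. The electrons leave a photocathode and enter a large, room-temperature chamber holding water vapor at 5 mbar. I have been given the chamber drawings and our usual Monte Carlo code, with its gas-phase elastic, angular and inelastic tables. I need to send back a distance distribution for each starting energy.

A hasty calculation would overstate these distances if it applied amorphous-ice elastic values to liquid water, where they randomize direction too slowly. That case calls for liquid-derived mean free paths with matching angles, checked against photoinjection and radiolysis distances because labs' results are mixed. Our chamber holds vapor, however, and my tables describe isolated molecules, so that mismatch is absent. I will run the code as usual, taking n = p/(kT), drawing flights with mean length 1/(nσ_total), and sampling the gas-phase angles and energy losses until each electron thermalizes.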